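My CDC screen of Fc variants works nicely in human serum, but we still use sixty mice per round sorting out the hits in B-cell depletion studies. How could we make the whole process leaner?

I would add a mouse-relevant filter before the animals. B-cell depletion in ordinary mice depends mostly on Fc receptors and macrophages, and their complement is weakly lytic, so your studies may be sorting hits on a different property from the one you screened.

- First, compare CDC rank with depletion in your past rounds. Run those same variants in a mouse macrophage phagocytosis assay and in CDC with fresh mouse serum, and keep whichever assay predicts the outcome.
- Drop variants with aggregation, nonspecific binding or poor FcRn binding and release, then advance only three or four with distinct profiles.
- Use one dose that gives about half-maximal depletion with the parent, since saturating doses hide differences.
- Bleed each mouse at baseline and on days 1, 3 and 7, using counting beads and a B-cell marker your antibody does not block. Take spleens at the end, since blood can overstate depletion.

Four variants plus shared parent and isotype groups, at five mice each, would halve your usage, though you should check that group size against your historical variance.

If the goal is better CDC in patients, make the second filter B-cell depletion in human whole blood, anticoagulated with hirudin to preserve complement. Mice could then be reserved for pharmacokinetics and confirmation of the finalists.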